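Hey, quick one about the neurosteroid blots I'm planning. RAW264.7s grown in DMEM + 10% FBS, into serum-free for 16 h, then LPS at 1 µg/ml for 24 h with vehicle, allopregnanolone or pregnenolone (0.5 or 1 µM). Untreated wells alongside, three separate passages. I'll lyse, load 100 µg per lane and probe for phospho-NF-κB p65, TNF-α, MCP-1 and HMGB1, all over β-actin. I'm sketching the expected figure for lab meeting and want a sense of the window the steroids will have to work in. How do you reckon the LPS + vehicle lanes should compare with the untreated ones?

Let's follow a cell through this. After 16 hours without serum it has slowed its growth, but still carries TLR4 and membrane CD14. We have removed serum's LPS-binding protein, which would matter at low doses, but 1 µg/ml should comfortably overcome that. Within minutes p65 is phosphorylated, and over the next few hours the cell makes TNF-α and MCP-1.

Is it still alive at harvest? We reach 40 hours without serum, and LPS adds nitric oxide and other stresses, so some loss is plausible. For death to explain our lanes, though, much of the harvested material would have to come from dying cells. RAW264.7 cells generally retain a responsive adherent population, and we wash off floaters and load equal protein. Death alone would also be a poor explanation for a coordinated rise in phospho-p65 and both cytokines. Unless we see widespread detachment, signalling is the better reading.

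Has the signal gone by 24 hours? We are past the early phosphorylation peak, and much of the cytokine has been secreted. However, LPS is still present and autocrine stimulation continues, so we should still catch elevated phospho-p65 and newly made cytokine in the lysate. Timing narrows our window without being likely to close it. HMGB1 is the least predictable, because it is already abundant and activated cells also release it.

So we should sketch LPS + vehicle above untreated for phospho-p65, TNF-α and MCP-1, with actin level. As a rough guide, we could draw phospho-p65 at 1.5- to 3-fold, with the cytokines similar or higher if their baselines are faint. We can pencil in a smaller HMGB1 rise, accepting that release could flatten or reverse it. That leaves a usable window, in which an effective steroid would pull the induced bands back towards untreated.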